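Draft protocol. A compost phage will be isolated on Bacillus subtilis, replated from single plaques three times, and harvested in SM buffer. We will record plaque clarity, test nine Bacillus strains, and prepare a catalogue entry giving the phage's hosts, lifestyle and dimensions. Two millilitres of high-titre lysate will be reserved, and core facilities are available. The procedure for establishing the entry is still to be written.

Comments. Several separate observations are going to be filed under one name, with only the isolation routine to connect them. If that routine lets two things through, the resulting description may be a composite that fits neither.

Here the host list could include strains that only a companion infects. A lytic companion could conceal lysogeny, and pooled measurements could yield an average tail that no particle has.

Triple plaque purification can leave two unrelated phages in a stock, possibly through particles adhering or the host shedding a prophage. The entry therefore describes a lysate until the following checks are done.

1. Sequence the reserved lysate and assemble de novo. Inspect all well-covered contigs, examine reads across doubtful joins, and look for mixed bases.
2. Measure capsids and complete tails on many intact particles by electron microscopy. Look for groups before taking means.
3. If there are two genomes and two groups, compare the tape measure gene length ratio with the tail length ratio. Accept a provisional match only if the tails differ well beyond the scatter.
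4. Identify plaques on each susceptible strain by genome-specific PCR, with uninfected lawn as a control.
5. If the stock is mixed, try separating it on different hosts, then verify and characterise each member afresh.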